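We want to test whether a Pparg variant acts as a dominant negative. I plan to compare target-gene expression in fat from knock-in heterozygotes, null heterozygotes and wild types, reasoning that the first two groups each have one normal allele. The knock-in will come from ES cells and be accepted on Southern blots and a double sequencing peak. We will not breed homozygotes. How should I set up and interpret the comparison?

First count the copies of the mutated exon in your knock-in mice, because the comparison depends on their having just one normal copy. Targeting can leave a second one beside the mutant in a large tandem duplication, with correct Southerns and a double peak. That chromosome can make both proteins, and its output cannot be predicted from copy number.

Use digital PCR on DNA from the experimental line, with an assay that sees both versions and a reference on another autosome. Calculate 2 × (carrier target/reference) ÷ (wild-type target/reference). A clean heterozygote gives two, with equal normal and mutant copies. A retained copy gives three, with twice as much normal as mutant.

If you get three again from fresh DNA, rebuild from another clone before collecting fat, since extra normal protein could conceal interference. If you get two, compare age- and sex-matched groups on the same background, and take a greater loss of target-gene activation in knock-in than in null heterozygotes as support for a dominant-negative effect.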